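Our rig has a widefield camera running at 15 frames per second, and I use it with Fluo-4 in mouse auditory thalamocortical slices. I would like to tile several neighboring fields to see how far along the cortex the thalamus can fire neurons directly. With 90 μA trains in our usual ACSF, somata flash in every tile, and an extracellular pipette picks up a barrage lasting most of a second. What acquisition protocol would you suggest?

The barrage indicates an UP state, in which cortical cells excite one another and carry activity beyond the thalamic targets. Your tiles therefore exaggerate the directly driven territory. Weakening the shock would probably understate it, since a few excitable cells can apparently set off the network before most direct targets reach threshold. You need a bath that stops the barrage while preserving the input.

Begin where the early layer 4 field potential is biggest, and make that your central tile. Monitor layer 5 multiunit activity at 0.5–3 kHz for the whole session. Try a ladder of intensities, because the evidence that UP states come first is sparse. Should reliable, pulse-locked spiking emerge far below them, your usual bath may do.

Otherwise, settle on a current at which four pulses at 40 Hz produce an UP state trial after trial, and image that as your benchmark. Change to ACSF made with 4 mM CaCl₂ and 4.2 mM MgCl₂ and no phosphate or sulfate. You could use 40 μM APV instead.

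Now make the decisive check. With the stimulator untouched, the UP states must be gone and the early field potential must be the same size. If barrages remain, come down in current and repeat the test in both solutions. Each slice needs its own setting, commonly 50–100 μA.

Stay in the suppressing bath and average at least nine barrage-free sweeps per tile. Call a cell responsive when its ΔF/F tops three baseline standard deviations over approximately 130 ms. Then wash out and confirm that the benchmark returns.

Some survivors could still be polysynaptic, so patch a sample and require spikes within 10 ms, with less than 1 ms of jitter. Measure detection against cell-attached spikes, as your slow camera may miss some. Apply CNQX with APV last to reveal antidromic cells. Report the extent cautiously, because divalents raise threshold and APV weakens summation.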